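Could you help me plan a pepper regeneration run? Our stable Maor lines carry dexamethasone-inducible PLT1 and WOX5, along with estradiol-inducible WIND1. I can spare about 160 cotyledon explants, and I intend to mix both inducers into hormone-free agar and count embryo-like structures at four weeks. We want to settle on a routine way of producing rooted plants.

You want rooted plants, yet your score would include structures that may never mature. In stable Moneyberg+ tomato, continuous dexamethasone medium produces abundant globular structures that arrest, whereas local delivery from alginate beads gives fewer embryos that can become plants. Check for this in pepper. Beads do yield Maor plants, but haven't been shown to outperform medium there.

1. Gel 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. Equilibrate for over an hour in liquid MS (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8), then in that medium plus inducer, provisionally for two hours.
2. Divide matched explants among continuous medium, a seven-day pulse and beads, all at 10 µM dexamethasone with 1 µM estradiol to co-induce WIND1. Add solvent-only beads as the control, with several plates per group.
3. Set beads on the upper surfaces of explants lying on agar without hormones or dexamethasone.
4. Score rooted plants per explant.

If nothing exceeds the control, check transgene induction. Keep continuous medium if it clearly exceeds the control and neither alternative clearly does better. Otherwise, adopt the better of beads and pulse.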